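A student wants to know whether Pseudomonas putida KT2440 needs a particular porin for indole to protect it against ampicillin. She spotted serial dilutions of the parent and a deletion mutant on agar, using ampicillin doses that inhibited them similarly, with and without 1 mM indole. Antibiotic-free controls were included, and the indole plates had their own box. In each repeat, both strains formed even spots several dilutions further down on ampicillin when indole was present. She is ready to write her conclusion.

The usual approach compares strains at one indole dose, and its flaw is that a mutation can move the protective range away from that dose. Whether this matters follows from how the counts arise.

Let N(a,i) be the viable count at antibiotic dose a and indole dose i. It reflects the inoculum, any harm from indole, and survival of the antibiotic. Dividing by N(0,i) accounts for the first two. Comparing with survival without indole then gives protection:

P(i) = log10[N(a,i)/N(0,i)] − log10[N(a,0)/N(0,0)].

If the gene is required, the mutant's P must stay near zero at every tolerated indole dose. A single zero cannot establish that, so an unprotected mutant needs testing at lower and higher doses. A single reproducibly positive value, however, refutes it.

This mutant repeatedly grows further down the dilution series with 1 mM indole, so her comparison already answers the question. She should calculate P at 1 mM from the existing plates and report that the porin is not strictly required. No indole series is needed.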